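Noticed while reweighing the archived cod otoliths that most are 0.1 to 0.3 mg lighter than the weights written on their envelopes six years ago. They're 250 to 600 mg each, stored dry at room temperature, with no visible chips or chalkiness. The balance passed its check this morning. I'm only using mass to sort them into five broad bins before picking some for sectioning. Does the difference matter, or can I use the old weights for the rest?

You can use the old weights. The difference is at most about 0.12% of otolith mass, which is negligible for five broad bins, and is consistent with slight drying or a small calibration difference. At worst, an otolith right on a boundary will land in the neighbouring bin, which won't harm your selection. Just reweigh any with a missing or doubtful label, and carry on.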